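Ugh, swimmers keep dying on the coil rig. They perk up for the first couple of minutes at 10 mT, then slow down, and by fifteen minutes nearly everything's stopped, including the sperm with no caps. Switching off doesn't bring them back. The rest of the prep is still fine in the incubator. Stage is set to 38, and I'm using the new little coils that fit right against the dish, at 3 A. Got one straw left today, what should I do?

The coils are most likely overheating the dish, so keep that straw frozen for now. A brief speed-up followed by irreversible stopping, even in uncapped sperm, is typical of heat, and 10 mT itself shouldn't harm them. The stage only regulates its own temperature and can't cool the sample.

Put a fine thermocouple in a dish with the same volume of medium and run 3 A for fifteen minutes. Read it just after switching off too, in case of electrical pickup. You want 37 to 38 °C, and anything over 39 needs fixing.

If it's hot, let the rig cool and make these changes:

- Drop to 1 A. That gives about 3.3 mT with a ninth of the heating, and is often enough to steer. Try 1.5 A if the caps respond poorly.
- Leave an air gap of a few millimetres, using a smaller dish if necessary.
- Power the coils only for turns or runs of 20 to 30 seconds, with cooling breaks.
- Lower the stage setting until the liquid stays near 37 °C during use.

Then test with the healthy prep in your incubator, giving one aliquot fifteen minutes on the rig with the coils off and another the new settings. This also works if you have no probe. If the coils-off sample dies too, suspect evaporation or a stage running hot. Cover the drop with a lid or warmed mineral oil, turn the stage down a couple of degrees and repeat in a fresh dish.

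Thaw the last straw only once cells survive a full run, and only if the existing prep can't cover your experiment. If the coils still run too hot, steer with a handheld magnet a few centimetres away today, treating speeds cautiously because it also pulls on the caps. Before the next session, mount the coils on an aluminium heat sink clear of the dish.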